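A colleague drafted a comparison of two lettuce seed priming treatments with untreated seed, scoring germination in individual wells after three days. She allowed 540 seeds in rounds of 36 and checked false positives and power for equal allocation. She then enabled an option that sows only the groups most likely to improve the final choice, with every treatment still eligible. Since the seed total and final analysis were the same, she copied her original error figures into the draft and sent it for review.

The copied figures do not cover the new design. The option drops arms by expected loss, which can lift familywise error above target despite an unchanged total and analysis. The probable reason, not directly tested, is that a treatment germinating well by chance looks settled and is never sown again to correct the estimate. Abandoning an unlucky control would favour both treatments.

The draft should first spell out the rule. Each group has a Beta(1 + germinated, 1 + ungerminated) posterior. Each possible decision names the treatments beating control by the chosen margin, and P is the highest posterior probability of any decision being right. For every allowed set of continuing groups, average the updated P over the next round's beta-binomial outcomes and subtract today's P. Sow the set with the greatest gain.

She should then calibrate it as follows.

1. Revisit the single-stage simulation of 540 seeds. It must meet the power target and leave spare type I error. Otherwise, change the seed number or margin.
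2. Simulate dropping with all 540 seeds used and no priming effect. Lengthen the opening stage from 36 to 72, 108 and so on, until the share of runs selecting any treatment meets the error target. This is the essential revision.
3. Check power under a worthwhile priming effect, retaining each round's gain and best decision in both scenarios.
4. If she wants to finish early, replay those runs, stopping when the gain is at most C/Q, the cost of a round over the loss from a wrong choice. Use the largest value on a grid that meets both targets.
5. Confirm the settings on 5,000 new simulations per scenario, allowing for a standard error of about 0.3 percentage points near 5%.

She should also simulate keeping all groups. Dropping can save material when one is far worse, but may need more otherwise.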